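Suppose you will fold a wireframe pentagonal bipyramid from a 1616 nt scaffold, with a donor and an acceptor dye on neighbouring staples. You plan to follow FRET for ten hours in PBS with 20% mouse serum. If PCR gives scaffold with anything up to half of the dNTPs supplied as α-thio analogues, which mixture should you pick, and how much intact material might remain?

Write the useful output as a product:

Intact particles remaining = scaffold copies × fraction folded × fraction of those surviving.

A PCR band measures only the first factor. Phosphorothioate linkages slow many nucleases, which suggests adding as many as possible. However, at 35% substitution or more, folding can decline while synthesis continues, and serum survival can be lower than at 20%. Misfolding probably contributes to that loss, though weaker particles might instead separate in low magnesium. Whatever the cause, the product need not rise with substitution, so the last two factors must be measured.

Fold scaffolds with 0%, 20% and 35% of each dNTP replaced, and compare them by gel. Follow replicates in serum and matched nuclease-free buffer. Correct FRET with donor-only controls, and use a final DNase digestion to define zero.

Expect 20% to roughly double the intact fraction over unmodified scaffold, as judged at the labelled sites, with nearly half possibly still lost. It is not established as an exact optimum. Choose 20% unless a higher level both folds well and lasts longer.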